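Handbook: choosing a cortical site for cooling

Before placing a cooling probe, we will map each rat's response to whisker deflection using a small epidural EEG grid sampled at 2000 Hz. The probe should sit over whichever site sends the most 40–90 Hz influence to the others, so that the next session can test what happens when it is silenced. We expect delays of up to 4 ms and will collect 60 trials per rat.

The 2000 Hz rate matters here. With typical constants, a General Linear Kalman Filter fitted across all trials leaves the driver indistinguishable from its nearest rival, risking a misplaced probe.

1. Filter every trial individually, since that identifies the driver at this rate. Use eight lags to cover 4 ms, with both adaptation constants at 0.02.
2. Calculate each trial's squared partial directed coherence, then average to reduce noise.
3. Rank sites by averaged outflow, because even excellent model fit can't vouch for connectivity.
4. Place the probe over the top site.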